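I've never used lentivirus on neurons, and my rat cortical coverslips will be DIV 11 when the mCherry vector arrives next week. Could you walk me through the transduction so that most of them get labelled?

DIV 11 is workable, but add hyaluronidase with the virus to loosen the matrix that appears to shield maturing neurons. I'd use a multiplicity of infection (MOI) of 30, with spare coverslips at 0, 5 and 10, since titres measured on cell lines only roughly predict neuronal labelling. Arrange biosafety approval beforehand, usually for BSL-2.

1. Calculate the volume as cells plated times MOI, divided by functional titre. For 50,000 cells at MOI 30 and 10^8 TU/mL, that's 15 µL.
2. Thaw the virus on ice and freeze single-use aliquots at -80 °C.
3. For a 24-well plate, leave 300 µL per well minus the virus volume, and keep the removed conditioned medium in the incubator.
4. Add 150 µL of bovine testicular hyaluronidase, freshly dissolved at 90 U/mL in warm medium (30 U/mL final; higher doses can kill neurons). Add the virus and rock gently. Skip polybrene, which is toxic to neurons.
5. After at least 48 hours, replace a third of the medium and restore the original volume using the saved medium, plus warm fresh medium as needed. Disinfect waste in fresh 10% bleach.
6. Expect fluorescence after three or four days, and count around DIV 18, ideally against NeuN staining.

The matrix influences neurites and synapses, so include a virus-only coverslip, and omit the enzyme if it alters your readout or you need intact perineuronal nets.

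Choose the lowest dose that labels most neurons without beading their neurites. If mainly glia light up, check the promoter, as CMV often favours them and synapsin is better for neurons. If labelling is faint, anti-mCherry staining can rescue these coverslips, and you can transduce the next batch at DIV 4 to 7.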